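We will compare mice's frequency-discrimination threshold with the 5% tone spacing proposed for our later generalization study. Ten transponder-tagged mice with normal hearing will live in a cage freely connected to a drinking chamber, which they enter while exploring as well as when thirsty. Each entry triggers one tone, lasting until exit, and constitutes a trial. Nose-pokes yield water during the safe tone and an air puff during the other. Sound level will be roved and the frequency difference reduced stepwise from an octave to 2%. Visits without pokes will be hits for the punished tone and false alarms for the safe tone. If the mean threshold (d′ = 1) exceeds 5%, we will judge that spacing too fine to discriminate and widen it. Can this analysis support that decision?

Roving the level takes care of loudness cues, and the transponders give us each mouse's own curve. So let's think about what a visit without a poke means. The mouse may have recognized the punished tone, or it may have wandered in with no intention of drinking. Those exploratory visits add to both hits and false alarms, and my first thought is that d′ should absorb them as response bias.

But does it? It removes a shift in criterion when decisions are based on the sound. Here we are mixing those decisions with visits whose outcome doesn't depend on the sound at all. Suppose a thirsty mouse at 5% gives 77% hits and 23% false alarms, a d′ of about 1.5. If half its visits are exploratory and pokeless, we record 88.5% hits and 61.5% false alarms, a d′ of about 0.9. The same hearing has gone from comfortably passing to failing. We don't know the real fraction, but we know these visits occur, and more trials would only estimate the diluted value more precisely.

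Would good performance at an octave reassure us? Not really, because almost never poking during the punished tone can give a high d′ despite many skipped safe visits. Nor can we discard pokeless visits, since they include the real hits. And with free access, an uncertain mouse can leave and try again at little cost, so it has little incentive to work at the hardest differences.

I'd therefore expect the measured threshold to overestimate the sensory limit. A value below 5% would be reassuring, but a value above it could come from mice that hear the difference well, and that is exactly the result you would act on.

So this analysis can't justify calling 5% too fine. I'd base the decision on a version in which the mouse starts the tone with a deliberate poke at the water port, then pokes again or withholds, and calculate d′ from those initiated trials.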